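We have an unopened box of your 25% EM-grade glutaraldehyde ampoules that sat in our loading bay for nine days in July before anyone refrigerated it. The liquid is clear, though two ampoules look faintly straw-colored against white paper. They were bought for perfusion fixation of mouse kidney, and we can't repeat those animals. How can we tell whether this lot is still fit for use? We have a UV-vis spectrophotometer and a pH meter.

The clear ampoules may well be usable, but straw color suggests some polymerization. For irreplaceable animals, I would use a fresh lot and keep this one for repeatable work. To assess it:

1. In a fume hood, open one straw-colored ampoule, two colorless ones and, if possible, a properly stored control.
2. Dilute each 1:50 in pure water and promptly scan from 220 to 320 nm in quartz cuvettes against water.
3. Divide the absorbance at 235 nm (polymer) by that at 280 nm (monomer). About 0.2 or less is excellent, and up to 0.5 is generally fine for routine EM. Above that, or well above the control, I would reject it for perfusion. These are rules of thumb, so compare with the lot certificate too.
4. Measure the undiluted pH. Roughly 3 to 6 is normal, while below 3 suggests oxidation. A normal pH cannot override a poor scan.

Discard the tinted ampoules regardless, and reject the box if either colorless one fails. If both pass and you cannot wait for a replacement, perfuse a spare mouse and check the proximal tubule brush borders and mitochondria by EM first.

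On the day, scan the ampoules you will actually use before pooling them, since heating across the box may have been uneven, and make the fixative fresh.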